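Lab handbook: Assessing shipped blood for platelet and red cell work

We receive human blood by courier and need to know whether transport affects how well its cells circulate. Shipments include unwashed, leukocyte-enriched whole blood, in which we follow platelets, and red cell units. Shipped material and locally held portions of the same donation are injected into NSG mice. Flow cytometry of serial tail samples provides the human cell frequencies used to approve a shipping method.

The customary analysis calls a 5-minute sample 100% and reads later samples as survival. Yet human cells are partly sequestered by then. With leukocyte-enriched whole blood, that baseline lies in a trough, so platelets and red cells tend to exceed 100% over 2–4 hours without first dipping. This rise does not demonstrate good shipping.

1. Choose leukoreduced units for judging red cell quality, because rebound masks clearance. Expect these to decline from baseline. Handle whole blood identically across groups, since washing weakens its rebound.
2. Match body weights and doses, using about one billion red cells in 200 µl. Clearance appears saturable, so smaller doses disappear disproportionately fast.
3. Add about 20 µl of washed fluorescent mouse red cells as a tracer. Verify their fluorescence, as some GFP strains label only nucleated cells.
4. Measure the human-to-tracer ratio for each cell type before injection. This provides a reference that precedes any sequestration.
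5. Fix the first bleed time, ideally at 2–3 minutes, because counts change quickly. For whole blood, first map the trough with frequent pilot samples beginning at 1 minute. Continue through 24 hours, when few human red cells should remain.
6. Calculate recovery = human-to-tracer ratio in blood ÷ injected ratio, which requires no blood volume estimate. Report raw and normalized frequencies too. Normalization alone can inflate red cell survival as much as roughly twofold.
7. Confirm that the tracer is stable. If so, rising human counts point to returning cells rather than faulty sampling.
8. Compare fitted half-lives with the observed 50% crossing, since linear fits can run about twice as long as logarithmic ones.
9. Include diamide-damaged red cells to show that the assay detects injury. They should clear faster from about 4 hours.

These expectations have a narrow evidence base, and the mechanism is unproven. Use the pilot to confirm the pattern locally.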